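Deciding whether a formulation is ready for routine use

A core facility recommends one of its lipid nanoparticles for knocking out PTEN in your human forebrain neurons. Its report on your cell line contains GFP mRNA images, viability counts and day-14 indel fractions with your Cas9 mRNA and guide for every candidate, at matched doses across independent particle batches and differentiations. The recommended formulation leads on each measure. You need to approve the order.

Approve it. Extra testing is needed when a choice rests on reporter brightness alone, since a strong GFP carrier can prove inferior once it holds Cas9 mRNA and guide. In that situation, dimmer candidates deserve an editing comparison before being dropped.

This report already includes that comparison for every candidate, using your RNAs in your neurons, so nothing is being inferred from one cargo to another. The advantage also holds across batches with good survival. Use the recommended formulation at the tested dose and begin the knockout work.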